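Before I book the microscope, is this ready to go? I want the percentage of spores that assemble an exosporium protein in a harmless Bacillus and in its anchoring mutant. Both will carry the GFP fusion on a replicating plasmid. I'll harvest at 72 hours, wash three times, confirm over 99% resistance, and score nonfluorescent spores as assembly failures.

Not quite, because your quality check concerns what a cell contains, and your conclusion concerns what it accomplishes. Checks of that sort are optimistic whenever something further can go wrong. Drug-arrested Leishmania can have intact membranes and retained fluorescent protein, yet mostly fail to regrow in culture. The reason lines differ is unknown, so regrowth has to be measured directly.

Your resistant spores are like those intact parasites. Some may be dark for reasons unrelated to anchoring, which would inflate the failure rate in both strains and could blur their difference.

Plasmid-borne fusions can leave a substantial fraction unlabelled even when over 99% retain the marker, possibly through unequal partitioning. Put a single copy at the amylase locus in both backgrounds, with the native promoter. It will be fainter, but should label over 90% of the parent's spores. Choose a few hundred spores in brightfield per independent preparation and score them against untagged controls. Image sporulating cells too, so that you can distinguish failed assembly from absent expression or later loss.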